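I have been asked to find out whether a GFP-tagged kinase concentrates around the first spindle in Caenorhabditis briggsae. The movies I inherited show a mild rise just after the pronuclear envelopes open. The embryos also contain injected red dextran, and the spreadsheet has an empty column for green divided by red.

Filling in that column could make an enriched kinase look passive. In C. elegans, dextrans of different sizes collect in the spindle region, and any such buildup here would shrink my ratio by the same factor. I will try nonreactive red polyethylene glycol (PEG), which does not collect there. The evidence is slim and may not transfer between species, so I first need to see PEG excluded from pronuclei and then settling at cytoplasmic brightness. Only at that plateau will I divide the kinase's spindle-to-cytoplasm ratio by PEG's.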